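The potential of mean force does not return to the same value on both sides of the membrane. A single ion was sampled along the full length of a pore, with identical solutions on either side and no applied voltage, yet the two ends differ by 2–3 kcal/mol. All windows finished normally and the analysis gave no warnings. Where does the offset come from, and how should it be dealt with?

The offset most likely comes from incomplete sampling. With identical solutions and no voltage, the two bulk levels must be equal, even for an asymmetric channel. Small errors accumulate as windows are joined, and WHAM can converge numerically without noticing. I'd consider these causes in order:

1. Slow motions have left some windows unequilibrated. Water, side chains and other ions can retain a memory of the initial pull. Compare profiles from successive time blocks and look for poor overlap or abrupt hydration changes between neighbors. Extend the drifting windows two- to threefold, or reseed them from the opposite direction. An offset that reverses with pulling direction confirms hysteresis.

2. The ends are not equivalent bulk states. Each should have a flat plateau, usually 15 to 20 Å beyond the protein. Extend the range if either still slopes. Use the same cylindrical restraint on both sides, because otherwise the ion explores different lateral areas.

3. The coordinate or bookkeeping is wrong. Check centers and spring constants against the logs, and look for a drifting reference group or periodic wrapping near half the box length. This takes minutes, so do it before running anything.

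4. The box is too small. A charged or strongly dipolar system can leave a residual field in the solvent. If the ends keep sloping, inspect the electrostatic potential and add water, with around 150 mM salt if screening is weak.

If the offset persists, use replica exchange between windows. You can also calculate the free energy of moving the ion alchemically from bulk to a pore site, which helps identify the faulty half. If that half has a narrow site, plot its side-chain torsions window by window. Include residues that touch the ion only through their backbone, since their rotamers may shift the coordinating groups. If one flips only rarely, compute a separate profile with each rotamer restrained, then the torsional profile with the site empty and occupied to weight them.

Once the mismatch is comparable to the scatter between independent repeats, it is reasonable to impose equal ends with periodic or constrained WHAM. Report the original offset too. Avoid subtracting a linear ramp, since the error may be localized, and symmetrize only if the channel itself is symmetric across the membrane.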